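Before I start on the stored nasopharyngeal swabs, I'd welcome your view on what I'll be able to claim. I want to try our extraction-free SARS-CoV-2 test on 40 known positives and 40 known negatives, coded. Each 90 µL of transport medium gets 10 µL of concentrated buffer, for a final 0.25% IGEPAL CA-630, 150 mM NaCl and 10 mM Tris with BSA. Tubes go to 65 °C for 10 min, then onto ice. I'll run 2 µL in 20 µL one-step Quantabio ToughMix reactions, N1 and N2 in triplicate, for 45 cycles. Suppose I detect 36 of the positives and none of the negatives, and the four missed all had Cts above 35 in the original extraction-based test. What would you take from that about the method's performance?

Let's start with what reaches the reaction. We dilute the lysate tenfold, leaving 0.025% IGEPAL and 15 mM added NaCl, plus a little Tris, BSA and diluted transport medium. Could that inhibit the enzymes and hide weak positives? Nonionic detergent at this level is generally well tolerated, and ToughMix is formulated for crude samples. Substantial inhibition would also tend to cost us some moderately positive specimens, yet we detect everything at Ct 35 or below. A small delay remains possible, but it would already be included in the performance we are measuring.

Now we count templates. Each well receives 1.8 µL of the original specimen, whereas extraction usually concentrates it and delivers roughly five to twenty times as much. That alone costs about two to four cycles. A specimen originally above Ct 35 may then supply a copy or less per well, so dropouts are expected even with triplicates and 45 cycles. Storage could cost a few more copies, but we don't need it to explain these misses. Re-extracting those four would separate storage loss from the method's limit if that distinction matters.

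We would therefore read this as a method that works well, with reduced sensitivity at the lowest RNA levels. Positive agreement with the extraction-based test is 90%, with a 95% confidence interval of about 76–97%, and negative agreement is 100%, with an interval of about 91–100%. We should report detection by original Ct band, because the overall percentage depends on how many weak specimens the panel contains. The claim applies to stored nasopharyngeal swabs in this transport medium, and a formal detection limit in copies per millilitre would need a dilution series.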